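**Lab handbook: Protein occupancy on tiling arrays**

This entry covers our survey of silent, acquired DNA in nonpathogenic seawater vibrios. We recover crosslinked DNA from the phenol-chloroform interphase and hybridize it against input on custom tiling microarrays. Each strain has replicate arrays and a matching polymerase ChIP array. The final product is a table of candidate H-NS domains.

1. **Save the interphase-to-input ratios before subtracting polymerase.** You will need them to validate troughs.
2. **Call runs of high robust z-scores spanning at least about 1 kb.** Start at the 90th percentile, smoothing across several probes so that one probe cannot drive a call.
3. **Reverse the sign, reset the threshold and call a separate set.** Silencer-bound DNA can be lost from the interphase during extraction, whichever instrument reads it. Enrichment alone could miss much of the H-NS territory.
4. **Reject troughs absent from the saved ratios.** Subtraction can make busy genes look depleted.
5. **Require low polymerase, matching replicates and good input signal from unique probes.** Failed or cross-hybridizing probes cannot establish depletion.
6. **Compare both sets with background for AT content and mobile genes.** In *V. cholerae*, the troughs are the AT-rich, foreign class, while peaks lean toward GC-richer metabolic genes.
7. **Mark assignments as provisional.** The sign can vary with organism and protocol, so check known silenced islands and seek binding or deletion data.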